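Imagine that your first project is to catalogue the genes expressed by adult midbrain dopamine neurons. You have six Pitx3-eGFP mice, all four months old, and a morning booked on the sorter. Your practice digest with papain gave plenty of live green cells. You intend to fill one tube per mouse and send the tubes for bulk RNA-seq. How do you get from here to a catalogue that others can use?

Start by asking who is green. Alongside classical dopamine neurons, Pitx3 marks cells near the midline that have little dopamine transporter, called Dat or Slc6a3. About half express some Th. The others look glutamatergic or GABAergic.

Now here is the part to remember. Those Dat-low cells may be a tenth of the green cells in the brain, yet over half of those in your tube. We suspect that long-projecting neurons survive isolation badly, although that is unproven. A quarter of your pool could be non-dopaminergic, and after bulk sequencing you cannot take those cells out.

So first, choose your target. If it is classical Dat-high neurons, tell readers that you omitted Th-positive, Dat-low subtypes.

Second, count the overlap of GFP, TH and Slc6a3 in four-month-old sections across the midbrain, including the midline.

Third, and most important, demand more evidence of identity. Cross in a Dat-Cre-driven red reporter, gate on scatter, singlets and live nucleated cells, and require both colours. A viability dye cannot reject a healthy neuron of the wrong kind.

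Fourth, if you have only those six mice, index-sort and sequence single cells. Add up each animal's counts from clusters expressing Th, Slc18a2 and Slc6a3 together, keeping Dat-low clusters apart. Trust a brightness gate only if the index data support it. An undivided green pool is simply Pitx3-expressing neurons.

Fifth, inspect a sorted aliquot cell by cell, even with two colours, because mixed pools show handsome Th enrichment too. Look for Th-negative cells carrying Nxph4 and Slc17a6, or Gad2 and Slc32a1. The missing Th matters, since some dopamine neurons share those markers.

Finally, compare each group's sorted share, s, with its tissue share, t. Relative recovery is [s/(1−s)]/[t/(1−t)]. Use your own counts, because the sizes I gave rest on thin evidence. For a representative catalogue, weight subtype profiles by tissue abundance. If losses are severe, consider nuclei, and check those against tissue too.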